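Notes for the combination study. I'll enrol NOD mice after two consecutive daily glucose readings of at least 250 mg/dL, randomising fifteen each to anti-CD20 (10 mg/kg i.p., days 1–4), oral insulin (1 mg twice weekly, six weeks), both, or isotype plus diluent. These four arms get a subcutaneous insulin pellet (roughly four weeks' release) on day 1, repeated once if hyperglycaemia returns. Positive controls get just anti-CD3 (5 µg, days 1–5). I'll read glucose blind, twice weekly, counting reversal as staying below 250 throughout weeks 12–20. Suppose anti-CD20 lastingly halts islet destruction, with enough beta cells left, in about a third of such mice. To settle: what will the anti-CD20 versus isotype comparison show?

Let's follow a surviving beta cell. At enrolment it is under immune attack and overworked by high glucose. Within hours of the pellet going in, glucose falls, and over days the cell rebuilds its insulin stores. Could that rest itself produce reversal? It may help anti-CD20 by preserving cells while the antibody acts, but isotype mice get the same rest, and their T cells keep attacking. We might see a brief remission there, but rarely one lasting to week 20.

Could pellet insulin still be doing the cell's job when we measure? The first pellet fades around week 4, and a prompt replacement around weeks 8–10. Even a late replacement cannot cover all of weeks 12–20. Any suppression of the cell's own secretion also lifts as the pellet fades, so a mouse that passes must be making its own insulin.

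We should therefore see about five of fifteen reversals with anti-CD20 against zero, or perhaps one, with isotype. That reflects a real, lasting benefit of anti-CD20 given with temporary insulin support. Significance will be borderline, since five versus zero gives a two-sided Fisher p of about 0.04, and five versus one about 0.17.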